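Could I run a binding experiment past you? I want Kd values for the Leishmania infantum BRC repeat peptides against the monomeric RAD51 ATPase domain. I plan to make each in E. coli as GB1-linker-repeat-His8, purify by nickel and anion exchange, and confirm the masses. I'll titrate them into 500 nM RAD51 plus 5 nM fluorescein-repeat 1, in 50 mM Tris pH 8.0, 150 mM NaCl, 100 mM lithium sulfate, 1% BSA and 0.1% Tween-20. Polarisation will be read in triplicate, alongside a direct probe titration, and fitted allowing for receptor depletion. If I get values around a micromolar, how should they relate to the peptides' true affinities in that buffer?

The first place you could lose material is in E. coli, where an exposed, disordered repeat can be clipped, leaving GB1 that counts as protein but cannot bind. Your layout handles this well. Cleavage within the repeat separates GB1 from the C-terminal His8, so those GB1 fragments pass through the nickel column. Anion exchange should remove small tagged remnants, and the mass check confirms what remains. Half the preparation would have to be inactive to double the apparent Kd, which is unlikely after those steps.

Next, the repeat enters the well still attached to GB1 and His8, which could obstruct binding or add contacts. However, GB1 is small, soluble, monomeric and separated by a linker, and the high ionic strength should damp stray electrostatic effects. The histidines are also essentially uncharged at pH 8. Tween and BSA limit losses to the plastic, and any substantial binding of the probe to BSA would show as raised polarisation without RAD51. Measuring the probe's Kd in the same buffer largely accounts for that anyway.

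Finally, the repeat partitions between solution and RAD51. Because the domain is monomeric, self-association won't compete for the site. At 500 nM receptor, an appreciable share of the competitor is bound, so the IC50 will exceed the Kd, but your depletion fit and direct probe titration deal with this. The 5 nM probe occupies at most 1% of the receptor. Affinities in the low nanomolar range would be hard to resolve, whereas at a micromolar, modest errors in active receptor concentration have only modest effects.

Values around a micromolar should therefore be good estimates of the true affinities in that buffer, roughly within twofold, with no reason to expect a large shift in either direction. I would go ahead as planned and report them as competition-derived Kd values for the GB1 fusions.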